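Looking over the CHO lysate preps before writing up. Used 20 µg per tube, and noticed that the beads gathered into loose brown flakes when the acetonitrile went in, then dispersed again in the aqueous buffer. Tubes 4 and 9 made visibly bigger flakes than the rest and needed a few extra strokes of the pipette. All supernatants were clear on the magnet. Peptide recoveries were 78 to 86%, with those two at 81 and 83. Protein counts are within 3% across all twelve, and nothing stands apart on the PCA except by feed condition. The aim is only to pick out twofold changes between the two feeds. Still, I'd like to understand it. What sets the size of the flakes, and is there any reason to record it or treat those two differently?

There's no reason to treat tubes 4 and 9 differently. Their recoveries sit mid-range, and neither the protein counts nor the PCA suggests anything that would affect a twofold comparison.

The flakes are normal: acetonitrile makes protein aggregate onto the beads and bridge them together. Their size depends mainly on the protein-to-bead ratio, how quickly the solvent mixes in, and how long and hard the tube is agitated. Residual DNA can enlarge them too. A small mixing difference is my guess here. Size matters only if clumps escape the magnet or resist digestion, and your clear supernatants and recoveries show neither happened.

A line in your notebook is plenty. Keep all twelve in the analysis, and simply say in the methods that beads were resuspended by pipetting.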